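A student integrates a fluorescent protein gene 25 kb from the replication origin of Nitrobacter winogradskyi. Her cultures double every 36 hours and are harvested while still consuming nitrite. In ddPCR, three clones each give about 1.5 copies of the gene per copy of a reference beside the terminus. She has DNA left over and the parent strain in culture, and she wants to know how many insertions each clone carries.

**1. Does such slow growth mean the excess must be extra insertions?**

No. Partly replicated chromosomes contain more origin DNA than terminus DNA, by a factor of 2^(C/τ), where C is replication time and τ is doubling time. Replication may slow along with growth, so one insertion can plausibly read 1.3–1.7. Assuming the fork speed of E. coli would hide this possibility.

**2. What should she measure instead?**

She should duplex the insert with a single-copy gene within 10 kb, outside the homology arms and absent from the vector. Each channel gives λ = −ln(negative/total droplets), and copy number is λ_insert/λ_neighbor. Replicate parent cultures at the same stage supply the baseline, native site/neighbor, provisionally 1.0–1.2. She should also measure neighbor/terminus in parent and clones, since evidence on the size of this bias in slow growers is thin.

**3. Which outcome supports one insertion?**

Insert/neighbor should match the baseline, with neighbor/terminus similarly raised in parent and clones. A reproducible excess over baseline calls for testing for vector backbone and additional insertions. Either way, PCR across the locus or sequencing confirms the structure.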